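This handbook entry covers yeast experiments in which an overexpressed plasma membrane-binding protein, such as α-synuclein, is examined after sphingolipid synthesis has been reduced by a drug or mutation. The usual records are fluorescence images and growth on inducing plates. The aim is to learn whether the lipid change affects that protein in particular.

1. Include GFP ending in the last nine residues of Ras2 or Ste18. Sphingolipid disruption can make even this inert, anchored protein punctate and toxic, which soluble GFP will not reveal.
2. Match vector, promoter and abundance, and confirm harmless plasma membrane localization in untreated wild type, so the comparison is fair.
3. Perturb every construct. Record puncta and perturbed/unperturbed growth separately, because they can diverge.
4. Consider only effects exceeding anchored GFP's as possibly specific, because shared effects point to general mishandling of membrane-targeted proteins.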